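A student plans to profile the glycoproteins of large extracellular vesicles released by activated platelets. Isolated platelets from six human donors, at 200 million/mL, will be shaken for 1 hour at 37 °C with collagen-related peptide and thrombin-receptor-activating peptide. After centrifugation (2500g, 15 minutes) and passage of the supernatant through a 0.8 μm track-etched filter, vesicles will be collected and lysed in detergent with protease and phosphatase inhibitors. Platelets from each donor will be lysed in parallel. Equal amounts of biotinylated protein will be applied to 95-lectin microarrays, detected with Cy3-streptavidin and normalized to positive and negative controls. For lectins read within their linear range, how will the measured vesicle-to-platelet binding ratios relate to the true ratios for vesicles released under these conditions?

If these ratios came out wrong despite perfect array controls, I would look at what entered the lysate, which those spots cannot check. Residual platelets are my first suspect, since one holds roughly as much protein as several hundred vesicles. Contamination would pull ratios toward one. However, 2500g for 15 minutes removes the great majority, and survivors 2–3 μm across then meet uniform 0.8 μm pores. Rough removal of 99% at each step leaves 0.01% of the starting platelet protein. If vesicles carry around 1%, contamination is about a hundredth of the sample, too little to change the profile. Small remnants could pass, but these agonists cause little lysis, so budded vesicles should dominate.

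Could the filter instead discard the vesicles I want? It will lose some of the largest, but most platelet vesicles are well below the pore size. The lost fraction would need both substantial mass and very different glycans to shift the result much, and nothing here suggests that.

I expect the measured ratios to track the true ones closely in direction and approximate size for lectins in their linear range. They describe binding per equal amount of protein, relative to whole platelet lysate.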